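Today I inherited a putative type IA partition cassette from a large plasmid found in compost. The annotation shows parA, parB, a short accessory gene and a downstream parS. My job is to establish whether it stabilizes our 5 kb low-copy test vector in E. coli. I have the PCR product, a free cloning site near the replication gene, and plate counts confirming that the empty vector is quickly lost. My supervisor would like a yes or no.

If I simply use that site, I will not be able to trust a no. ParB could spread from parS across much of this tiny vector and silence genes it needs. A terminator only stops transcription, and I cannot count on a spacer being long enough.

I need protein roadblocks. I will put the promoter, all three genes and parS between two symmetric, high-affinity lac operators, leaving replication, selection and reporter functions beyond them.

The part I must not skip is lacIq on the backbone. If I rely on chromosomal LacI, even a good cassette could be lost almost as fast as empty vector. With repressor overproduced, it could persist in most cells. IPTG stays out because it would release the roadblocks.

I will make empty and cassette versions, each with and without lacIq, and grow three independent cultures of each without selection. At generations 0, 20 and 40, I will replica plate from nonselective agar and calculate the resistant fraction. I will also measure copy number by qPCR, since this design has not been widely validated. Stabilization only with lacIq would give me a yes, and would suggest, without proving, that spreading masked it.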